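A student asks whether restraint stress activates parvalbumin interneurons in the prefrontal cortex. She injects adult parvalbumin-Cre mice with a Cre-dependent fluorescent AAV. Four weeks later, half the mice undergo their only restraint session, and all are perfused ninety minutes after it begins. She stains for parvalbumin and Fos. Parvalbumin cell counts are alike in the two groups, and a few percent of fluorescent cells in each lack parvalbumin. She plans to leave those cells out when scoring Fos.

Question 1. When would leaving out labeled, marker-negative cells distort a result, and does that apply here?

Answer. It distorts the result when a treatment has suppressed the gene that drives Cre. Neurons that recently lost the marker may still contain enough Cre to recombine a virus, and discarding them removes the affected cells. Here, the virus had four weeks to label neurons before any stress occurred, and parvalbumin counts did not fall. The marker-negative share is also small and similar in both groups. Nothing points to a silenced population, so she can treat these cells as ordinary background from imperfect driver specificity, staining or viral leak. Her plan is sound.

Question 2. How should she carry out the analysis?

Answer. First, she should code the slides so that she is blind to group, and select matched sections with correctly placed injections. Second, she should fix the thresholds for fluorescence, parvalbumin and Fos, and apply them to every animal. Third, she should report specificity as the number of fluorescent, parvalbumin-positive cells divided by all fluorescent cells. Fourth, she should exclude the parvalbumin-negative cells. Fifth, she should divide the number of fluorescent cells positive for both parvalbumin and Fos by all fluorescent, parvalbumin-positive cells in each mouse. Finally, she should compare that fraction between groups, using the mouse as the unit of analysis.

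Question 3. Does she need additional controls or a different vector?

Answer. The routine controls are enough. She should inject Cre-negative littermates with the same viral dose to measure leak, and process sections without primary antibody to assess background staining. Mapping Cre protein across time would not help her, because she has no cells with a lost marker to reach. AAV also suits her schedule, since four weeks allows strong expression before the restraint session.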